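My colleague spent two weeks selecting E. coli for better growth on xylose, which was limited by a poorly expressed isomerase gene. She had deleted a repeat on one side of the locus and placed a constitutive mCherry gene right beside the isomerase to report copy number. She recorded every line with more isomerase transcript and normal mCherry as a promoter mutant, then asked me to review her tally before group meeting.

Most people would sort by mCherry first, as she did, but only an increase is informative. Duplications still form without the repeat and can outcompete rare promoter substitutions. Because xylose never rewards mCherry, they can omit it despite its closeness. Her tally is therefore provisional. She should isolate clones with minimal unselected growth and run isomerase qPCR against a distant single-copy locus. At near-perfect efficiency, copies equal 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct less the ancestor's. She should then sequence those clones' promoters and recount.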